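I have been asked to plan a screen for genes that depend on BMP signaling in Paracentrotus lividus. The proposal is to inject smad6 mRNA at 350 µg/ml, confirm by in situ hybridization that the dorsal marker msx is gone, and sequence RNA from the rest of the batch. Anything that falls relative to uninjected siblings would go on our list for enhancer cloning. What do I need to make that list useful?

Loss of msx follows a block of either BMP or Nodal, so that stain cannot tell me whose targets I am collecting. In P. lividus, smad6 mRNA above about 220 µg/ml also suppresses the ventral Nodal targets chordin and ectodermal foxA, and the ciliary band marker onecut/hnf6 takes over the ectoderm. At 350 µg/ml, I would end up cloning enhancers of Nodal targets and calling them BMP-dependent.

Doses below about 180 µg/ml mimic BMP knockdown, although the lowest that works hasn't been pinned down. I will start at 140 µg/ml and compare with uninjected siblings, staining chordin shortly after swimming blastula, msx from mesenchyme blastula onward, and onecut/hnf6 at gastrula. I want normal chordin, no msx, and a band that widens only dorsally.

Weaker chordin means I lower the dose or switch to a morpholino against the BMP receptor Alk3/6. If neither chordin nor msx changes, I check the mRNA or raise the dose and stain again. I will sequence only batches that lose msx and keep normal chordin.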